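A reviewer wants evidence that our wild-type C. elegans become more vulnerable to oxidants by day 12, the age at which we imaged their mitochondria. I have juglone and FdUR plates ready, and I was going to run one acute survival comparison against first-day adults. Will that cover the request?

That comparison could wrongly tell your reviewer that nothing declines. Juglone resistance can peak near day 3, with first-day adults dying sooner than day 12 adults.

Expose staggered day 1, 3, 5, 8 and 12 cohorts together on fresh plates, and measure the drop from the best survivor. Cross-check with paraquat and heat, treating a juglone-only reversal as assay-specific. Leave the cause open, since greater early uptake is untested and defenses may really improve. Findings vary among labs, so confirm the peak in your own pilot.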